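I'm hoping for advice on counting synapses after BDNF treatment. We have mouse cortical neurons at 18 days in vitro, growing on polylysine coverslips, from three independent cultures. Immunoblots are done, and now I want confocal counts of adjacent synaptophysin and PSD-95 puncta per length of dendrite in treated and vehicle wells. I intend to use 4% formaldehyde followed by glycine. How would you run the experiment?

The usual approach is to fix with formaldehyde and count neighboring presynaptic and postsynaptic puncta. Its flaw appears with synaptosomes in suspension, where formaldehyde clumps free particles and can join unrelated ones into false synapses. Those samples call for a different crosslinker, EGS. Your neurons, however, are growing on coverslips. Their synapses are anchored before the fixative arrives and cannot drift together, so go ahead with formaldehyde.

1. Remove the medium and gently add 4% formaldehyde in PBS for 10 minutes at room temperature. Handle treated and vehicle wells together, and never let them dry.
2. Rinse with PBS, quench with 50 mM glycine in PBS for 10 minutes, and rinse twice more.
3. Permeabilize with 0.1% Triton X-100 for 10 minutes.
4. Block for an hour in 5% normal serum from the species in which your secondary antibodies were raised.
5. Apply validated synaptophysin, PSD-95 and MAP2 antibodies from different hosts overnight at 4°C. MAP2 will outline the dendrites.
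6. Wash three times, add cross-adsorbed secondary antibodies for an hour in the dark, wash again and mount. Include a control without primary antibodies for background, and single-label controls for bleed-through.
7. Choose fields in the MAP2 channel while blind to treatment. Acquire the channels sequentially, with identical settings across conditions and no saturated pixels.
8. Set puncta thresholds and a pairing distance before unblinding. Divide the number of pairs by the traced dendrite length.
9. Estimate chance pairing by shifting one channel along the dendrite and recounting, because denser puncta produce more accidental neighbors.

Finally, average within each condition for each culture, and compare BDNF with vehicle using the independent cultures as your replicates.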